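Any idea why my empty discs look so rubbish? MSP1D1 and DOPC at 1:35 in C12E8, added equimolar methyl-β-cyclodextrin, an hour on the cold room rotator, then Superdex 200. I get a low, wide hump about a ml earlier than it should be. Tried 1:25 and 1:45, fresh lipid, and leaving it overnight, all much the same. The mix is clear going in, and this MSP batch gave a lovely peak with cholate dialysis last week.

My bet is the cold room. DOPC is still fluid at 4 °C, but cold assembly with cyclodextrin gives fewer, less uniform discs, hence a low, wide, early peak. Cyclodextrin captures detergent quickly, and lipid exchange probably needs warmth to keep pace, so extra time is a poor substitute. Dialysis removes detergent slowly and can work well cold. Your cholate result largely clears the MSP.

Split a fresh 1:35 mix and treat half as before. Prewarm the other half for 5 minutes at 30 °C, add equimolar cyclodextrin in one portion and mix immediately. Leave it at 30 °C for 10 to 15 minutes, then chill, spin and run the column cold. If the A280 peak sharpens and moves back to last week's position, you have your answer.

If not, suspect too little cyclodextrin, leaving swollen particles containing C12E8. Equimolar is normally enough, provided you count all the detergent, including what's in the lipid stock. Try 1.5 and 2 cyclodextrins per C12E8 from a 100 to 200 mM stock, still at 30 °C. Give another aliquot damp Bio-Beads at about 0.5 g/ml overnight. Use the lowest dose that works and run the column promptly, because excess methyl-β-cyclodextrin extracts phospholipid too.

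I doubt the lipid ratio is the main problem. Yours is a reasonable start for this method, and too little lipid more often gives late peaks and free MSP. Fine-tune afterwards, including last week's ratio if those discs used DOPC.

If only the Bio-Beads sample looks good, the trouble lies with the cyclodextrin, so make a fresh stock and recheck the sums (about 1,310 g/mol, against 539 for C12E8). If everything looks bad, suspect the C12E8, which oxidises with age, and open a new bottle. You can also go back to dissolving the DOPC in cholate at twice the lipid concentration, even if your eventual target arrives in C12E8.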